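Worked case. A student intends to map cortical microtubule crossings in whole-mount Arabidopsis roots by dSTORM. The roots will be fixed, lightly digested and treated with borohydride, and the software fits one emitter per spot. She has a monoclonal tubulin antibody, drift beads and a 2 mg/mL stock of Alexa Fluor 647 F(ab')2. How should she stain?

Two demands compete whenever a crowded structure in deep material is reconstructed from individual flashes. There must be enough markers to outline it, yet few enough that each can be seen alone. Beyond that balance, additional markers produce collisions and diffuse light, and detail declines as brightness rises.

Here the markers are dyes on the secondary. Walls restrict TIRF, so dyes outside the focal plane are excited too, and crossings bring filaments together just where separation matters. Staining for brightness could erase the junctions she hopes to count.

The 1-10 µg/mL familiar from animal cells can prevent reconstruction in roots, so she should work far below it. Because laboratories disagree, she must verify the range with her own antibodies. With the primary fixed near 1 µg/mL, she dilutes the secondary 1:100,000, 1:50,000, 1:20,000 and 1:5,000, giving 0.02, 0.04, 0.1 and 0.4 µg/mL. She incubates for three hours at 37°C, washes and postfixes. Haze and overlapping blinks call for further dilution, whereas isolated blinks along broken filaments suggest overdilution or damage. She keeps the most precise condition with continuous filaments, probably 0.04-0.1 µg/mL.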